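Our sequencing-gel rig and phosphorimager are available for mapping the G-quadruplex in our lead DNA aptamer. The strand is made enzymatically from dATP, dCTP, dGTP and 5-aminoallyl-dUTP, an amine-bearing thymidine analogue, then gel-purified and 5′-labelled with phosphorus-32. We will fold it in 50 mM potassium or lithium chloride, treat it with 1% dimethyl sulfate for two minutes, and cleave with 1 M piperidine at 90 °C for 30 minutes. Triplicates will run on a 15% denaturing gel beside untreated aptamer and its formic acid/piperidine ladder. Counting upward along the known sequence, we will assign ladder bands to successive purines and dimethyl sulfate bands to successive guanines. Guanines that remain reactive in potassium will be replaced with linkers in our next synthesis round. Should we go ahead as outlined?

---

Counting bands works only if every expected base gives one and no other base does. Is that safe when every thymidine has been replaced with aminoallyl-dU?

I can start with the amines' charge. They are protonated near neutrality and will slow fragments, making the spacing uneven. Each longer fragment still contains the shorter one, however, and all lanes carry the same modification, so the order should survive. Could they soak up the dimethyl sulfate? One percent is about 100 mM, vastly more than the amines on a trace of labelled DNA, so no. Lithium remains a sensible comparison too, since it supports quadruplexes poorly and matches the ionic strength.

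What about the modified base's own stability? Thymine survives hot piperidine, but this analogue has an allylic amine attached to a double bond conjugated with the ring. Protonation or methylation makes that amine a better leaving group, and its loss would give an electrophile open to attack, including at C6. Addition there can lead to ring opening or base loss, and piperidine at 90 °C converts such lesions into strand breaks. I cannot predict the yield, but footprinting deliberately cleaves each guanine in only a few percent of molecules, so even slight side cleavage could produce comparable bands.

Would the planned controls reveal it? Untreated aptamer never meets hot piperidine and would look clean. The formic acid ladder does meet it, so it could share the extra bands and appear to confirm them. One extra band shifts every assignment above it, and triplicates would repeat the error. A reactive loop uridine could then be read as a dispensable guanine, and a core guanine replaced.

I would not assign bands by counting as outlined. Cleavage at aminoallyl-dU is a credible risk, though not a certainty. Add a piperidine-only lane, and anchor the guanine positions with an independent dideoxy-G ladder made with the same analogue and labelled 5′ end, allowing for its small mobility offset, before choosing any linker sites.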